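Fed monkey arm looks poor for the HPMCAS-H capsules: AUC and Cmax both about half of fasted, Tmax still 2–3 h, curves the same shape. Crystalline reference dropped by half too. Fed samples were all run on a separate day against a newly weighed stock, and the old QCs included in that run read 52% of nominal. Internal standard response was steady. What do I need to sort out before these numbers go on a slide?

Sort out the calibration first, because this almost certainly isn't a food effect. The old QCs, the capsules and the crystalline reference all halved together, which is what you would see if the new standards were about twice their stated concentration. A steady internal standard can't detect that. The run failed its QCs, so the fed numbers aren't reportable.

Check the new stock's weighing record, flask volume, dilutions, salt or purity correction, and the concentrations entered in the software. Then dilute both stocks identically and inject them together with a third, independently weighed stock. If the new one gives about 1.9 times the response of the other two, you have your answer. If the old one is the outlier, the fasted values are too high and need repeating. If all three agree, suspect the working dilutions or spiking, then degradation in stored plasma, which fresh QCs alongside the old ones will help reveal.

Reassay the fed samples against a verified curve, including some fasted samples to tie the runs together, and document why the original run was rejected. Don't simply divide by 0.52 for reporting, although doing so suggests that fed and fasted exposure will be about equal for both formulations.

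If the slide is due first, show the fasted data as provisional and mark the fed arm "reanalysis pending."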